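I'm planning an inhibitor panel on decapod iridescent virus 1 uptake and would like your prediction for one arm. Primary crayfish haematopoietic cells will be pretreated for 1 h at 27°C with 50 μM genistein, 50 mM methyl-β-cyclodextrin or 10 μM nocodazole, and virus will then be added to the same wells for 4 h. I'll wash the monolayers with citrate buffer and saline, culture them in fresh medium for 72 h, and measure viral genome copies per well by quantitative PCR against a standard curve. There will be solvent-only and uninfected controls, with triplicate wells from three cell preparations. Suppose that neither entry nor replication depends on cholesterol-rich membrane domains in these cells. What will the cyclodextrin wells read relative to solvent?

Let's start with the dose. Methyl-β-cyclodextrin is usually used at roughly 1–10 mM for 30–60 minutes to disturb cholesterol-rich domains. We have 50 mM, about 65 mg/mL, and because virus goes into the same wells, the exposure lasts five hours.

What does that do to a cell whose virus has no need of those domains? The cell still needs cholesterol to keep its membrane intact. This much cyclodextrin is an enormous sink compared with the lipid in a monolayer, and it can extract phospholipids too. We should expect leakage, rounding, detachment and death. The citrate and saline washes will then remove loosened cells, and fresh medium cannot restore those already lost. Crayfish cells at 27°C may differ somewhat from mammalian cells in tolerance, but they would have to withstand about five times the usual upper dose for five times as long. That seems unlikely.

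Now we look at the readout. Genome copies per well depend on how many healthy cells remain to replicate virus over 72 hours. The solvent wells keep their cells, the uninfected wells only establish background, and the standard curve only calibrates the PCR. None of them separates cell loss from blocked entry. Normalising to a host gene would help only partly, since damaged survivors may also make less virus.

We should therefore expect the cyclodextrin wells to read far below solvent, possibly near the residual inoculum background, through toxicity that mimics cholesterol dependence. Before running the panel, we should titrate roughly 0.5–10 mM through the full exposure and washes, measuring attached cell numbers and viability immediately and at 72 hours. We can then choose a tolerated dose that still lowers cholesterol, and wash it out before adding virus so that it cannot also strip the virions' lipids. Under your assumption, those wells should read close to solvent.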